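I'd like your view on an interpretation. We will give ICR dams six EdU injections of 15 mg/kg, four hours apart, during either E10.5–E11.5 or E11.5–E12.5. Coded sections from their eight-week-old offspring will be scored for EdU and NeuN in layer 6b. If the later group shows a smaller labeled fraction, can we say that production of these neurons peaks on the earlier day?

Coding the sections takes care of observer bias. However, both groups must get through repeated prenatal treatment, birth and rearing to be scored. Equal treatment at different stages can remove very unequal shares of the offspring, and a few survivors may not represent the rest.

About 60% of your earlier group should reach adulthood, but almost none of the later one, for reasons still unknown. Any later value would rest on exceptional animals and could err either way, so it couldn't date the peak.

Let survival decide each day's timetable, ahead of catching every S phase. Keep six injections for the earlier window, allowing for the losses. For E11.5–E12.5, give four of 15 mg/kg, six hours apart, which yields viable pups with about five times the labeling of one injection. Follow pilot litters through nursing, and check each schedule against a single-pulse control at birth before comparing the adult fractions.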